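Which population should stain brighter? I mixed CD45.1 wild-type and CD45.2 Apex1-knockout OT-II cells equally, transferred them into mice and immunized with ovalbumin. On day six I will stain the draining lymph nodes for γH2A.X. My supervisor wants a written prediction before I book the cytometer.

Best answer: Most people would pick the knockout, reasoning that poor repair means more damage. Predict brighter wild-type cells instead. Normal T cell proliferation generates strong γH2A.X through replication and repair signaling. Without Apex1, cells cycle less and die more, and their accumulating abasic sites plausibly give little signal while uncut.

Divide knockout intensity by wild-type intensity within each mouse, expecting less than one. Measure lesions separately with an aldehyde-reactive probe, and apoptosis with annexin V. Findings vary among labs, so confirm the direction in a pilot that includes naive controls.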